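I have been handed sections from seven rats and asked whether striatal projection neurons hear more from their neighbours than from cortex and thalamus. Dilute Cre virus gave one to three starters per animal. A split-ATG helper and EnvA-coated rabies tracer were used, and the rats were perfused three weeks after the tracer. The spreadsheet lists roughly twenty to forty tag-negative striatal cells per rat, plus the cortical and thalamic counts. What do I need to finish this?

A striatal cell ends up on this spreadsheet by one of two routes. Either tracer crossed from a starter, or the helper leaked enough TVA without Cre to let tracer in directly, with too little tag to stain. Neither split-ATG design nor clean pseudotyping closes that second route. Such cells apparently lack enough glycoprotein for distant spread, so they inflate only my striatal column, possibly by as much as a starter contributes.

I cannot borrow a background figure from mice. I need several no-Cre rats with the same batches, doses, coordinates and sampling, also kept for three weeks because labelling accumulates. I will confirm that their cortex and thalamus are empty.

Calling striatal counts L, distant counts D and control counts B, I will calculate (mean L − mean B)/mean D and bootstrap rats in both groups. Next I will test each rat with (L − Bmax)/D, using the highest control. Rats at or below Bmax stay in, marked as locally indistinguishable from background. I will say that neighbours dominate only if that survives, remembering that a few controls set no strict ceiling.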